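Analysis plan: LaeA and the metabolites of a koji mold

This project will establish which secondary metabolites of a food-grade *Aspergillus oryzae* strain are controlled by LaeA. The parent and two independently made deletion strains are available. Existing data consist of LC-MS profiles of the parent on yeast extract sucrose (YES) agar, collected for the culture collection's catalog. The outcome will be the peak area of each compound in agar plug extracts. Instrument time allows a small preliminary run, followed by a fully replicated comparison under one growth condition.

The preliminary run will compare the parent and a deletion strain on both YES and Czapek yeast autolysate (CYA) agar. We will not select a medium from the parent's output alone, because a productive medium can remove the need for the regulator. In *A. niger*, asperrubrol, atromentin and JBIR86 require LaeA on CYA but are made without it on YES. Evidence for this in other species is slight, so the pilot will decide.

For each medium, we will count the compounds that the parent reliably makes and the number of those that change in the mutant. The main experiment will use the medium that reveals more dependence, even if it gives fewer peaks overall. If expected losses appear on neither, we will try a leaner medium.

We will then calculate mutant-to-parent area ratios and list separately any peaks found in only one genotype. Increases and decreases will count as hits when both deletions agree. Culture pH will be recorded as a possible indirect cause. Every conclusion will name its medium, and compounds detected in neither genotype will be classed as untested.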